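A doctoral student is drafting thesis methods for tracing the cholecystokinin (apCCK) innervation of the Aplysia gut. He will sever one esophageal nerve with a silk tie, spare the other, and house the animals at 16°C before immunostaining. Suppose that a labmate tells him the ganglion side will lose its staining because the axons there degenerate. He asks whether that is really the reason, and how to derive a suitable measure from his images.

Degeneration is a possible explanation that has not been demonstrated. The measure follows from the staining pattern alone.

Let C be the spared nerve's mean intensity, with G and P the ganglion-side and gut-side means at identical settings. The tie separates the ganglion side from the gut cell bodies, and after three days G falls, so G/C < 1. Nothing detectably accumulates opposite, so P/C ≈ 1 and a buildup score misses the effect. Practical experience suggests that G is unchanged on day one and unreliable on day two. He should therefore fix on day three and report fractional loss as 1 − G/C.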